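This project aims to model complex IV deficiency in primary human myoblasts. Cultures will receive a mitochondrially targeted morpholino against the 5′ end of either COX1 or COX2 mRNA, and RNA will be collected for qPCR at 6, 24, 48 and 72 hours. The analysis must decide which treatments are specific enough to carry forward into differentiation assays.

One reagent blocks COX1 translation inside living cells, where it can sharply deplete the mRNA despite being unable to cut it. Requiring unchanged RNA could therefore eliminate a working treatment.

We will define silencing by reduced labeling of newly made target protein under emetine. RNA fold changes will be calculated as 2^(−ΔΔCt) relative to mock treatment, using a nuclear reference and, separately, several untargeted mitochondrial transcripts. A COX1 decline against both within 48 hours, with stable mitochondrial DNA, will count as selective. The 72-hour samples will be descriptive because other transcripts may slip by then. COX2 will be assessed independently, and unchanged RNA will not count as failure.

To examine the cause, we will include a morpholino about 200 nucleotides into COX1, which should spare both synthesis and RNA. We will also measure both after thiamphenicol, with and without the blocker. Impaired translation is only the proposed explanation, since laboratories report lower, higher or unchanged COX1 mRNA with ribosome inhibitors, for unknown reasons. We will therefore establish the response in myoblasts directly, without extrapolating from other cells or from isolated mitochondria, which show no loss.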